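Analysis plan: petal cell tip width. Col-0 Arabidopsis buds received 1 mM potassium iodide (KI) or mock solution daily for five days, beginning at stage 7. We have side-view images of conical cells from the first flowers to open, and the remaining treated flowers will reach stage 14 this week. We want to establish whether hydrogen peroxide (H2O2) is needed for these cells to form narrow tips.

Repeated KI can raise petal superoxide while lowering H2O2, so we will measure both. Stage 14 sibling petals will receive either dihydroethidium (DHE) for superoxide or CM-H2DCFDA for H2O2. We will lock DHE gain on KI petals to avoid saturation, and CM-H2DCFDA gain on mock. Background-subtracted KI intensity divided by mock intensity should exceed one for DHE and fall below one for CM-H2DCFDA. Results differ among laboratories, so we will verify both directions. If both hold, wider tips will be attributed to reduced H2O2, increased superoxide or both.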